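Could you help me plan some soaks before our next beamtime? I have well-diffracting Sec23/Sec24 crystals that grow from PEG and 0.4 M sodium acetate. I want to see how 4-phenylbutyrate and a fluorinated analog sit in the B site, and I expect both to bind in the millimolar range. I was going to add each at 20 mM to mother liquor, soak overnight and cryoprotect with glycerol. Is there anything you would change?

Soaking in mother liquor is customary, but yours holds twenty times more acetate than ligand. Acetate binds the B-site arginines that your compounds' carboxylates need, so it could exclude them and leave misleading density. Move the crystals stepwise into the same solution with NaCl replacing sodium acetate, keeping the pH buffered. Wash them several times, then soak and cryoprotect in chloride with ligand present. Collect a ligand-free, NaCl-balanced control, and check that diffraction survives the exchange. Acetate's affinity is not established, so compare soaks in both salts if crystals allow.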